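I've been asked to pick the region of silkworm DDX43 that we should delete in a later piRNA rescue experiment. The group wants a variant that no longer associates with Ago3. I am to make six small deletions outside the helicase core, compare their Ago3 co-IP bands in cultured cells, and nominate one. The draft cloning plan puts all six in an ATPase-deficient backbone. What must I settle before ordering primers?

My nomination depends on seeing a band weaken, so the full-length reference has to recover Ago3 well. The proposed E→Q backbone undermines that. Unlike Vasa E→Q, which retains Siwi, it brings down less partner than wild type when ATP isn't added, however firmly it clamps RNA with ATP. Starting near background, I could mistake a harmless deletion for a disruptive one and misdirect the whole rescue experiment.

I'll put the deletions into wild type and plan on lysis with 1 mM EDTA, leaving out magnesium and ATP. That swap improves recovery of this very complex in one silkworm line.

Before screening, I'll divide cells carrying full-length bait among EDTA, 5 mM magnesium acetate, and magnesium plus ATP, since nucleotide recruits some helicase partners and removes others. My score will be Ago3 minus its tag-only background, divided by captured DDX43.

Then I'll run all six deletions in the top-scoring buffer and nominate a well-expressed variant whose score reproducibly falls furthest below the full-length protein's.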